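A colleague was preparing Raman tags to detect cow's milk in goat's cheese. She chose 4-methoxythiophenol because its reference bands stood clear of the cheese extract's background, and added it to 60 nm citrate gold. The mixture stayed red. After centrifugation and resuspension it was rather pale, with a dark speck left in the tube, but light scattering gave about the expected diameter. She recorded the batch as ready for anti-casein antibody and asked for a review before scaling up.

This batch should be held back. The pale liquid and dark speck suggest that much of the gold has aggregated. Light scattering misses material that has settled, so the normal diameter offers little reassurance.

The most important change is the reporter. Citrate gold depends on negative charge, which falls as thiols replace citrate. Electron-withdrawing substituents limit that fall, while donors such as methoxy can leave so little repulsion that most of the gold is lost on spinning. Moving to the more hydrophilic hydroxy or amino compound would make matters worse, because both are stronger donors.

She should repeat the preparation this way.

1. Rank para substituents by Hammett σp and shortlist the strongly positive ones. Nitro is 0.78, cyano is 0.66 and trifluoromethyl is 0.54, compared with −0.27 for methoxy.
2. Compare only that shortlist with the cheese background. Cyano is attractive because proteins and fats contribute little near its 2225 cm⁻¹ band.
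3. Bring 1 mL of colloid, containing 2.6 × 10¹⁰ particles, to 2 mM borate at pH 8.5. Prepare a second tube to remain uncoated.
4. Add 2 µL of 2 mM reporter in acetonitrile to the first tube. Include dithiobis(succinimidyl propionate) if the antibody is to be attached covalently.
5. Vortex both tubes and rotate them for five minutes at room temperature.
6. Centrifuge for ten minutes at about 5,500 rpm, adjusted for the rotor, and resuspend each pellet in 1 mL of 2 mM borate.
7. Confirm that the coated sample is red and matches the control's absorbance near 539 nm. A zeta potential close to the control's, about −50 mV, is preferable.

The link with σp has been established only under narrow conditions, so she should repeat the final check on each fresh batch as she scales up.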